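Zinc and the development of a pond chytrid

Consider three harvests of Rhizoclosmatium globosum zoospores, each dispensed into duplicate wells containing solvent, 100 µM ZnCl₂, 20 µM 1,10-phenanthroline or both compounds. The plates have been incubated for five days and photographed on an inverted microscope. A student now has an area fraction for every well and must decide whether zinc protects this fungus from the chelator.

Area fractions rise when tiny zoospores enlarge into sporangia. A living but arrested spore therefore contributes about as little as a dead one, and these photographs could miss protection entirely.

The student should replace each well's liquid with 1 mL of medium lacking both additives, retain the spores, and repeat the photographs on day 9 with unchanged settings. For each day, calculate combined-treatment area minus phenanthroline-only area. A positive difference confined to day 9 shows that zinc preserved the capacity to resume development. Not every chytrid responds this way, so check that the harvests agree.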